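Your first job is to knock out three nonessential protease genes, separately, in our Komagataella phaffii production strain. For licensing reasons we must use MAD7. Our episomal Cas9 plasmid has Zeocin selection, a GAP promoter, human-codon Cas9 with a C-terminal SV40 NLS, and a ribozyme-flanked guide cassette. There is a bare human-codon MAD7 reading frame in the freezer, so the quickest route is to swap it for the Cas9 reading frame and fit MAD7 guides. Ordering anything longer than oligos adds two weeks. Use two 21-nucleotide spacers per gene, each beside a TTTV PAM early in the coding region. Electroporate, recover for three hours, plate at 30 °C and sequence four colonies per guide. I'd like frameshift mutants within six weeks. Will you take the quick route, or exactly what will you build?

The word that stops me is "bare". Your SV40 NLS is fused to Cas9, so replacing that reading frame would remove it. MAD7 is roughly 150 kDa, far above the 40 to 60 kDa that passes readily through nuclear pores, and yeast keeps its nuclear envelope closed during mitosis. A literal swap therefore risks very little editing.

How well must the replacement signal work? For a 90% chance of all three knockouts from eight colonies each, about 34% of colonies must carry frameshifts. A fusion that is merely functional could fall far short, and success with Cas9 does not establish that SV40 will get MAD7 over that bar.

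The arithmetic sets the requirement but cannot rank signals. That ranking comes only from experimental measurements in this yeast, where C-terminal SV40 typically gives human-codon MAD7 a few percent disruption and the host's Set7 signal gives around 60% at a favourable target. Sequencing colonies from both fusions with one shared guide would show whether the gap holds for your reading frame.

So I would amplify the freezer MAD7 without its stop, add one C-terminal Set7 NLS and a stop using oligos, and clone it behind GAP. Each of the six plasmids gets a matched hammerhead, MAD7 repeat, spacer and downstream ribozyme. Nothing needs gene synthesis.

Transform as you planned, patch twelve colonies per guide and sequence four first, since the ranking rests on narrow evidence, other loci often edit less well, and some indels will be in frame. Two weeks for cloning and two for screening leave a fortnight in reserve.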